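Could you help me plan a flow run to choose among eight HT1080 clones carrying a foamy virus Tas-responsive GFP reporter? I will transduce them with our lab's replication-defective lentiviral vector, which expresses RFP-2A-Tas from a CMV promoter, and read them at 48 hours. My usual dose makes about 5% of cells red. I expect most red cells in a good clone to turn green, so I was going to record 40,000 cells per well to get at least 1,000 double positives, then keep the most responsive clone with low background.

Your expectation is reasonable. Red cells can greatly outnumber green ones when the marker has a constitutive promoter while Tas depends on the weak internal promoter of a foamy virus genome. In your vector, one CMV-driven transcript supplies both proteins, so a red cell is also making Tas. You can size and interpret the run as you proposed.

1. Seed all eight clones at the same density, with three wells each for transduction and one left untreated to measure background GFP.

2. Prepare untreated parental cells, parental cells given the vector as a red-only control, and a GFP-only sample. Use these to set compensation and gates.

3. Apply your usual dose and harvest all wells at 48 hours. Add a viability dye compatible with both colors, and gate on live single cells.

4. Record 40,000 cells within that gate. At 5% red, you will have about 2,000 red events, so any clone in which more than half respond should meet your target. If a clone takes up less vector, extend acquisition until you reach 2,000 red events.

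5. For each well, divide double positives by all red cells to obtain the responding share p. Its counting standard error is sqrt(p × (1 − p)/n), where n is the red count. With 2,000 red cells, this is at most about 1.1 percentage points. Use the replicate wells to judge variation from handling.

6. Compare the clones on responding share, median GFP brightness among red cells, and background in the untreated well. Low overlap here does count against a clone, because its red cells have been supplied with Tas.

7. Keep the clone with a high responding share and the cleanest separation from background. Confirm it on another day, and freeze early-passage stocks along with a runner-up.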